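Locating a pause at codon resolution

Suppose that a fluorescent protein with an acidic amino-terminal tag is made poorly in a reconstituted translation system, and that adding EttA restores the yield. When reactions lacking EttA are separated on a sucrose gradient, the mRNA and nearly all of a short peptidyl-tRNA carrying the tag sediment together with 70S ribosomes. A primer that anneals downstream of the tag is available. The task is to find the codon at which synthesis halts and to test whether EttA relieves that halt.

An ordinary toeprint, with and without active factor, suits this problem. The assay reports ribosomes that remain bound to mRNA, and a complex that survives a sucrose gradient with its message and peptidyl-tRNA should also block primer extension.

Some acidic sequences behave differently. They destabilise the ribosome and leave no toeprint, so their position has to be sought with EttA-EQ2, a mutant that binds but cannot hydrolyse ATP to depart. The sedimentation pattern gives no reason to prepare that protein here.

Translate the tagged template with buffer or 5 µM EttA, and treat a control template, with the tag's acidic residues replaced by asparagine or glutamine, in the same way. Include reactions without ribosomes, a thiostrepton reaction to mark initiation on each template, and sequencing ladders. Look for an internal buffer band that is unique to the acidic template and is cleared by EttA. The P-site codon lies roughly 15–16 nucleotides upstream. Finally, substitute the tag residues singly and measure fluorescence, because the P-site residue need not be the one causing the pause.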